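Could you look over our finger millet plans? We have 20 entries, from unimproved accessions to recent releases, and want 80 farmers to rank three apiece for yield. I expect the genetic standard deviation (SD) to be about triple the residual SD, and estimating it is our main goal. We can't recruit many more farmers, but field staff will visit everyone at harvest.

Have your staff weigh each plot's grain, and estimate genetic SD from the measured yields. You have just 12 replicates per entry. At that level, deriving means from ranks and weighting them by precision tends to shrink the SD when the ratio is about two or higher. This probably happens because the top and bottom entries acquire vast variances and are all but ignored. Rankings call for roughly 30 farms per entry below two, and yours could require more than 100. Since you cannot expand, put the money into scales.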